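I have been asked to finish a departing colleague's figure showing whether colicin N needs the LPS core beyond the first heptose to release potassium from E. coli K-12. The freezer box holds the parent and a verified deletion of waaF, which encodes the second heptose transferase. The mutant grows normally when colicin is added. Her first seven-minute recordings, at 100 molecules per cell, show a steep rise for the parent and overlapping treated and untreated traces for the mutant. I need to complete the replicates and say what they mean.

The usual approach is to treat a deletion strain as lacking the receptor and compare it with its parent, and its flaw is that some deletions leave receptor behind. That can happen when the missing enzyme merely supplies a precursor. A ΔgalU strain can give almost normal colicin N efflux, probably because a little glucose still reaches the core, and a small share of a million LPS molecules is plenty at this dose. Choosing a control by growth alone can mislead as well.

Does either concern apply to my box? The deleted gene is waaF, a backbone transferase. Without the second heptose, the first glucose has nowhere to attach, however much precursor there is. The strain is also resistant by growth and already flat in the very assay I am using. I have no reason to order more mutants or hunt for residual receptor, so the ordinary comparison stands.

1. I will wash mid-log cells and use about five billion in 6 ml at 37°C, avoiding high salt because it can prevent colicin binding to LPS.
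2. I will keep her dose. Multiplying 100 molecules by five billion cells and dividing by Avogadro's number gives 0.83 pmol.
3. I will let the cells recover potassium for about five minutes, wait another minute after the baseline levels off, and add colicin. Readings will follow every five seconds for seven minutes, with an untreated run for each strain.
4. I will zero the traces at addition, subtract the untreated drift, and divide the mutant's corrected initial slope by the parent's.
5. I will collect at least three independent runs before assigning a label.

If the mutant continues to match its untreated control, I will call it a non-responder. The legend can then say that, at this dose and duration, efflux requires core structure beyond the first heptose. That answers the question I was given.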